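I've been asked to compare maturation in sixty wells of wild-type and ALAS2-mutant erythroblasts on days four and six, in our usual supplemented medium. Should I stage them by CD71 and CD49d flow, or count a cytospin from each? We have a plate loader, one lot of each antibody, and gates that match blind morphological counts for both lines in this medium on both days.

Two markers on a heme mutant make me pause, since they could amount to a single piece of evidence. Agreement misleads when one disturbance moves both readouts and nothing outside them tests the answer. That can happen in heme-deficient, iron-loaded erythroblasts: CD71 and CD49d drop together, possibly because of the iron, and immature cells pass for advanced ones.

For that to catch me, though, the markers would have to part company with morphology in my cultures. Our gates have been checked against exactly that, mutant included, in the medium and on the days I'll be using. The independent evidence already exists.

So I'll use flow, which counts far more cells for far less labor. I'll run the usual staining controls, apply the established gates, and report stage proportions for each well.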